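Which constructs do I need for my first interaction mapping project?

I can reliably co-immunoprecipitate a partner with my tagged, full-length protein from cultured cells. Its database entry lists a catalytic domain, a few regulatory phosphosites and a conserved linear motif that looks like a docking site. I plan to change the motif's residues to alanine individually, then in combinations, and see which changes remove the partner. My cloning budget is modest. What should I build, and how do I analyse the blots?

Spend the budget on testing each substitution with and without the protein's inhibitory site. An alanine can increase inhibitory phosphorylation hundreds of residues away, shutting down binding even though the residue you changed is dispensable. A simple scan would score that as a contact, and expression and solubility checks could both pass.

1. Find out which listed sites are inhibitory, and confirm their positions in your isoform before designing primers.
2. Build wild type, the inhibitory-site alanine mutant, and every candidate on each background. For n candidates, you need 2n + 2 constructs. Postpone combinations, which would need the same pairing.
3. Process the panel together. Probe the precipitates for bait, partner and the phosphorylated site, using a site-specific antibody that gives no signal on the inhibitory-site mutant. If several sites are plausible, begin with those whose phosphorylation goes up as binding goes down.
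4. Calculate partner divided by precipitated bait, and phosphorylation divided by precipitated bait, for every lane.
5. Compare single mutants with wild type and double mutants with the inhibitory-site mutant. Removing inhibition can raise binding on its own, so the wrong reference can create an apparent rescue.
6. Interpret each pair. More phosphorylation in the single and restored binding in the double indicate a probable regulatory effect. Partial restoration is compatible with both regulation and contact. Poor binding in both fits a contact, but you must still rule out misfolding.
7. Test another partner to see whether the defect is selective. Assay downstream signalling separately, because restored binding need not restore it. Catalytic activity is no substitute for a binding measurement either.

Finding that one residue is dispensable does not clear the whole motif. Also, this precaution rests on limited, mostly qualitative evidence, so its general importance is uncertain. Your phosphorylation blot and double mutants will show whether it matters for your protein.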